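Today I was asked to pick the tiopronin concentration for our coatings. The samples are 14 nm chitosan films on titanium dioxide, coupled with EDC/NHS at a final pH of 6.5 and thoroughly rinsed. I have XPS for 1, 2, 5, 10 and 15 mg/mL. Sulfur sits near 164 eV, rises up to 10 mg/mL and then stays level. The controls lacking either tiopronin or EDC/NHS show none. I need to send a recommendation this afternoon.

Could more sulfur mean less coating? That is a concern for ultrathin chitosan on gold, where surplus thiol can apparently bind the metal and displace the polymer. My films are on titanium dioxide, which has no comparable affinity for thiols, so that cause is absent. I can read the sulfur as loading in the ordinary way, and the blank controls support coupling as its source. I will recommend 10 mg/mL, since it is the lowest concentration on the plateau and going higher only uses more reagent.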